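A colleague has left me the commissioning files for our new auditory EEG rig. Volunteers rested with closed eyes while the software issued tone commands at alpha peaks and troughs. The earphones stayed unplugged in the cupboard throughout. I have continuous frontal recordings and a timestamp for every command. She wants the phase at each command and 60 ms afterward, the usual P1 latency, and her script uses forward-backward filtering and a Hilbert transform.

I should consider what that filter could draw in from later samples. When a sound evokes a large response, zero-phase filtering can spread it backward and make correctly targeted, opposite conditions look nearly aligned by P1. That would call for a causal estimate.

With the earphones unplugged, though, nobody heard a tone, and there is no evoked response to spread. Her script is suitable. I will band-pass the continuous recordings around alpha in both directions, take the Hilbert angle at 0 and 60 ms, and report each condition's circular mean and spread.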